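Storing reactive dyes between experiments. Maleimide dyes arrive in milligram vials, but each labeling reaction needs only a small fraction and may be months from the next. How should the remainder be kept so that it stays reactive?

Store it as dry, single-use aliquots at −20 °C or colder, because moisture hydrolyzes the maleimide.

- Let the vial reach room temperature before opening to prevent condensation.
- Dissolve the dye in dry acetonitrile, or methanol if solubility requires it, divide into 20 to 100 nmol portions, and dry immediately in a vacuum concentrator without heat.
- Seal the tubes in a lightproof bag with desiccant, where they typically last a year. Redissolve each in anhydrous DMSO just before use.

Without a concentrator, freeze 10 mM aliquots in freshly opened anhydrous DMSO at −80 °C, which usually keeps them usable for a few months. Before committing precious protein to an old aliquot, label a spare cysteine-containing protein and check for a fluorescent band by SDS-PAGE.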